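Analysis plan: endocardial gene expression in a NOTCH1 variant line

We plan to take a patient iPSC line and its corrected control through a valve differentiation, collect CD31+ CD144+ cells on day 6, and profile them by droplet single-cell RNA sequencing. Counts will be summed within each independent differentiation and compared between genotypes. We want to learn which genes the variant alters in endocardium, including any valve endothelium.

Cell selection will precede the genotype comparison. The CD31+ CD144+ product of the Cai valve protocol expresses both LEPR, which is enriched in human fetal endocardium including valves, and CLDN5, which marks vessels. Live sorting splits that product into two fractions, so summing every cell could confuse a change in their proportions with a change in endocardial expression.

1. Within the endothelial cells, identify clusters that express LEPR and lack CLDN5 as candidate endocardium. Judge whole clusters, because an individual zero count may be a missed transcript.
2. Do not require NPR3. Its RNA marks chamber endocardium but is undetected in human fetal valve endothelium.
3. Since the split is unproven in these lines, compare the candidates with CLDN5+ cells and the whole pool on genes withheld from clustering. Look for higher ADGRG6, ART4 and TMEM108, and lower PDGFB, A2M and PREX2.
4. Verify valve gene expression before annotating any cells as valve endothelium.

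If the candidates pass both comparisons in step 3, we will call them endocardial-enriched and use them for the primary genotype test, reporting their abundance separately.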